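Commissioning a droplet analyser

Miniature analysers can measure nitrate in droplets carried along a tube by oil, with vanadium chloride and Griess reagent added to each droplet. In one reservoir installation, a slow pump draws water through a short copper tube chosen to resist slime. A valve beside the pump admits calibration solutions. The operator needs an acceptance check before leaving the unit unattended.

The customary check is to inject standards at the valve, but these never touch the tube. Reservoir water lingers there and dissolves copper. Vanadium turns it into Cu(I), which probably decomposes the diazonium intermediate and so prevents dye formation. A few micromolar is enough to depress readings.

Fit plastic tubing and a regularly replaced polymer filter. To measure the original tube's effect, pump one fresh reservoir sample through each inlet at operating speed, in replicate. The percentage bias is 100 × (copper result/plastic result − 1), and a negative value beyond the scatter indicates interference.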